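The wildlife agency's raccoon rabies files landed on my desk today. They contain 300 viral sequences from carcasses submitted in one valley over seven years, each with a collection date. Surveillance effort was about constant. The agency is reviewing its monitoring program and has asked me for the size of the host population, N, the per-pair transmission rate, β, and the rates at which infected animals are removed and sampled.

A dated viral tree records an epidemic's history in its shape and branch lengths, so plausible parameters should generate trees resembling mine. That lets me use approximate Bayesian computation (ABC) with a tree-shape kernel.

I need it because birth-death SIR in BEAST2 v2.1.3, left on default priors, can converge with N some fivefold too large and β some tenfold too small. ABC should do much better there. I'll retain BEAST2 for removal and sampling, which ABC estimates less accurately.

1. I'll infer a bifurcating maximum-likelihood tree, then root and time-scale it using the carcass dates.
2. For every proposal, I'll simulate about ten trees and drop tips randomly until 300 remain.
3. I'll ladderize all trees and divide each one's branch lengths by their mean.
4. I'll compute K by adding Δ = λ·exp(−d²/σ)(1 + Δleft)(1 + Δright) over all pairs of internal nodes, one from each tree, starting with λ = 0.35 and σ = 2. The term d² totals the squared differences between corresponding child branches. Δ vanishes at tips and wherever child configurations differ. Imbalance statistics would lose too much information.
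5. I'll average K(A,B)/√[K(A,A)K(B,B)] across simulations to get k, so a fluke tree cannot stall the chain.
6. I'll accept moves with probability min(1, exp[2(k_new − k_old)/τ]), including prior and proposal ratios unless priors are uniform and proposals symmetric.
7. I'll run about 10,000 steps, setting τ = 0.01 + 0.01·exp(−0.0025t) at step t and lowering it if scores barely vary.

Then I'll plot N against β. Similar products, with BEAST2 higher on N, would fit the suspected bias. The evidence is limited and labs disagree, so I'll put simulated rabies alignments through both pipelines instead of applying stock corrections. I must also flag the assumptions that branching times equal transmission times and that raccoons mix evenly.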